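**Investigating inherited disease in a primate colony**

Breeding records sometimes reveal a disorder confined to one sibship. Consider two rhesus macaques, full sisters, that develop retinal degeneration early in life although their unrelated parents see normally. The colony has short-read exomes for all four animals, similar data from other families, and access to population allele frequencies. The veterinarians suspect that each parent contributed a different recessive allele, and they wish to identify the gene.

The order of selection matters most. The affected animals should determine which genes enter the list, and the parents should help to rank them.

A search that insists on one paternal and one maternal call depends on detecting both carriers. With an independent miss probability m for each, it discards a fraction 1 − (1 − m)² of true pairs found in the offspring, or about twice the miss rate. The risk is greatest in low-complexity sequence, where slippage and uncertain alignment can make a carrier appear homozygous reference. Tolerating blank genotypes therefore solves only part of the problem.

First, collect all genes in which the sisters share at least two rare heterozygous coding or splice-region variants, regardless of parental calls or known retinal function.

Second, record whether each variant was called in the father, mother, both or neither.

Third, give priority to pairs with one allele from each parent, while retaining those with an allele of unknown origin. Such alleles usually reflect an undetected carrier, a recurrent artifact or a mosaic parent, since identical independent mutations are very improbable.

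Fourth, examine the family's reads at each of these sites, even where quality scores are high. Assess depth, alternate read counts, strand balance and neighboring indels. A parent whose reads resemble the daughters' is a probable carrier. Low depth is inconclusive, and a matching signal in unrelated animals points to an artifact.

Fifth, exclude a pair on inheritance only when the reads justify it, as when a healthy parent plainly has both alleles and penetrance is complete. One database homozygote next to a repeat is also insufficient for exclusion, because that call may be wrong.

Finally, verify the variants and their segregation by Sanger sequencing, and examine RNA where altered splicing is predicted.

The initial list will contain artifacts and pairs in cis, more so with only one affected animal. It cannot include alleles missed in the offspring, and deletions and homozygous variants require their own searches. Supporting evidence is limited, and whether joint genotyping prevents these losses is unsettled. To assess a dataset, tally convincing shared variants lacking a parental call within and outside repeats, and account for every gene a strict filter would remove.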